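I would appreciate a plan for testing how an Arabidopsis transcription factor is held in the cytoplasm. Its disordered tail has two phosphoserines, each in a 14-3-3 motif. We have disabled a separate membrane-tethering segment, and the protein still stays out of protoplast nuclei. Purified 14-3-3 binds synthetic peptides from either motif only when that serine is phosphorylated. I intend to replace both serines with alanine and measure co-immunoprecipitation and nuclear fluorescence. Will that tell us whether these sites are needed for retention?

Yes, ordinary alanine mutants suit this question. They can mislead when a site lies in the segment gripped by a partner that needs no phosphate, such as DYNLL1, because the substitution may weaken an unrelated contact. Your peptides show that 14-3-3 requires the phosphates themselves. Losing that interaction is the intended consequence of removing the sites.

1. Make both single mutants and the double mutant in your tether-disabled backbone. The singles will show whether either site is sufficient.
2. Express them alongside the parent at similar levels, and confirm by immunoblot that the fusions are intact.
3. Quantify recovered 14-3-3 relative to immunoprecipitated transcription factor.
4. Measure the ratio of nuclear to cytoplasmic fluorescence across independent transfections, with sample identities concealed during scoring.

If the mutants lose 14-3-3 and accumulate in nuclei, that supports retention through phosphorylation-dependent binding when the tether is absent. If binding disappears but the protein remains cytoplasmic, these sites are not required for its localisation under your conditions.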